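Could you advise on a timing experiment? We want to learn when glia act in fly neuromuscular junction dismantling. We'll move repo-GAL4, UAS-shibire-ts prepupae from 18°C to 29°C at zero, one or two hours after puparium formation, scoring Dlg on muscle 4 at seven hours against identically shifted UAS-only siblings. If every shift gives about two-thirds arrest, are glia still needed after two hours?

All your test groups share a parental stock that their controls lack. A stock's own quirks appear in every sample made from it, and can pass for a consistent treatment effect. Biochemists meet this when a substrate already carries phosphate, probably from the bacteria that made it, and its shifted gel band flatters every kinase reaction.

Your constant ingredient is the driver, which could mimic a late requirement. With no shibire at all, repo-GAL4 can leave 50-70% of junctions undismantled at seven hours at 29°C, for unknown reasons, while UAS-only animals look nearly normal. Your result therefore wouldn't establish any window.

Cross the driver to your background strain in the first round and put those offspring through every shift. Drop a time point if you need room. Infer timing only from arrest exceeding the higher control for each schedule.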